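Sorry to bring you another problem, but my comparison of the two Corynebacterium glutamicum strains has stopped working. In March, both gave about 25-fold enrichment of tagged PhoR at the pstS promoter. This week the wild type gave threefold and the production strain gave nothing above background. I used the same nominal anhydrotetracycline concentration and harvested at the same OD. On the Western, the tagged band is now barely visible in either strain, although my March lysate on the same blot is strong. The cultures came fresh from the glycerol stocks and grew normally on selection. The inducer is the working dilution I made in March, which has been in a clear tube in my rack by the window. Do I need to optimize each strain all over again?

Probably not. Your anhydrotetracycline has almost certainly degraded, since it is light sensitive and has been sitting by a window. The strong March lysate shows that the blot works, and losing expression in both strains points to something they share.

Make a fresh stock from powder, typically 2 mg/mL in ethanol, and keep foil-wrapped aliquots at −20°C. Dilute it on the day. Before another ChIP, split a small culture of each strain into no inducer, old inducer and fresh inducer, using your March dose and timing, and blot them beside the March lysate.

- If only fresh inducer restores the band, go straight back to your March protocol and confirm enrichment at pstS.
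- If the band returns but is weaker, try half, twice and four times the dose, since stocks can differ, and shield the flasks from light.
- If fresh inducer does nothing, try another lot, then sequence the constructs and retransform from verified DNA if needed.

Leave this week's data out of the comparison, because threefold versus background with barely any tagged protein doesn't establish a strain difference. Aliquot that March lysate, too, as it makes a useful standard for checking induction before each pulldown.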